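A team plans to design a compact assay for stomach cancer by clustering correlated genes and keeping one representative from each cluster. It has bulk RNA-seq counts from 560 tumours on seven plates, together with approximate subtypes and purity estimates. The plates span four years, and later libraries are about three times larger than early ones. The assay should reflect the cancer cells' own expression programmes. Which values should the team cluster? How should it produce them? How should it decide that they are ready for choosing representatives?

Which values should be clustered?

The usual choice is FPKM or upper-quartile values, approved by a PCA plot, but such scaling adequately corrects only genes proportional to library size. Many tumour genes are not, and their trends can remain when the leading components look clean. Scaled cohorts pooled across very different depths show false correlations and miss real ones. The team could therefore discard an informative gene as redundant, or keep two that say the same thing. It should cluster values corrected gene by gene with RUV-III and pseudo-replicates.

How are those values produced?

1. Log-transform the raw counts.
2. Use subtypes as roughly homogeneous groups, confirming that they span plates. Approximate labels suffice, although mostly wrong ones can blur biology.
3. Average each subtype within every plate holding at least two or three of its tumours. Treat these averages as replicates across plates. They are the core of the correction, because their differences reveal unwanted variation.
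4. Where a plate holds at least 12 of a subtype, optionally add a pair consisting of the average of the three largest libraries and that of the three smallest.
5. Because purity is unwanted here, pair the average of each subtype's three purest tumours with that of its three least pure, across the whole cohort.
6. Select control genes that reflect unwanted variation but little biology.
7. Run RUV-III with a range of numbers of factors.

When are the values ready?

For each fit, calculate every gene's Spearman correlation with raw library size. Compare the spread with those obtained by repeatedly shuffling library sizes among tumours. A spread wider than nearly all shuffles shows remaining dependence on library size or something tracking it. Passing does not rule out chemistry or purity artefacts, so step 5 stays in regardless. The team should select the number of factors at which dependence falls and known subtype biology survives, then cluster that matrix and pick its representatives.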